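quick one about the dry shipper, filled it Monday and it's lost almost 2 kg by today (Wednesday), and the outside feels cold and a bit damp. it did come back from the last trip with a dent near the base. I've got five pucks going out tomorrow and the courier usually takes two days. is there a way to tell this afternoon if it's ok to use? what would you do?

I wouldn't use it. A cold, damp shell after a dent almost certainly means the vacuum has failed. A healthy shipper of the usual size loses roughly 0.1 to 0.2 kg a day and holds only about 3 to 4 kg, so yours could warm up in transit even after a refill.

To confirm this afternoon, with no pucks inside:

- Refill it, let it settle, pour off the free liquid and wipe the outside dry.
- Weigh it hourly for four hours on a scale that reads to 10 g or better. Around 5 to 10 g an hour is normal, while your figures suggest about 40.
- Check the body and base. Renewed sweating or frost away from the neck is enough to reject it.

Cooling a warm shipper does consume a lot of nitrogen, which could explain some of the loss since Monday, but it wouldn't leave the outside cold two days later.

I'd keep the pucks in your storage dewar and borrow a shipper from a neighboring lab right now, since a full charge can take 24 hours. Make sure it's dry inside, fill it, top up until the level stops dropping and leave it full overnight. Tomorrow, pour off the excess and compare its weight with the empty weight and the manufacturer's charged figure, then reweigh a few hours later before loading. Update the shipment record and labels if the facility tracks individual dewars.

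If you can't borrow one, call your beamline contact today about sharing another group's shipment, getting a loaner or moving your slot. A delay is usually much easier to recover from than losing five pucks of crystals, and I wouldn't gamble on overnight delivery in this one either.

Tag the damaged shipper out of service and photograph the dent for a courier or insurance claim, as those have deadlines. It will probably need replacing. A 24 hour weight check after each trip will catch this earlier next time.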